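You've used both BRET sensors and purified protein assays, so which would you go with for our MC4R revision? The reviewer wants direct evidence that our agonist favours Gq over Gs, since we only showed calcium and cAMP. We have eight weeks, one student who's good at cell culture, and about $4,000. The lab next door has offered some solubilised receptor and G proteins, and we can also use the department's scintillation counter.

I'd go with BRET. It measures activation at the G protein itself, suits your student and should fit the budget. The purified route is riskier in eight weeks, because the receptor's activity is unknown and Gq's slow nucleotide exchange often gives a poor window in radioactive GTPγS binding.

Use the TRUPATH Gs and Gq sensors from Addgene in HEK293 cells. First confirm that you can access a reader for BRET2, at about 400 and 515 nm. If not, NanoBiT dissociation sensors need only a plate luminometer. Transfect receptor, Gα, Gβ and Gγ at 1:1:1:1, replate into white 96-well plates the next day and assay at 48 hours with 5 µM coelenterazine 400a. Run a time course, then fix one read time for both pathways, usually 5 to 10 minutes. Allow roughly $2,000 to $3,000.

Run full curves of your agonist and α-MSH on every plate, in at least four independent experiments. Include cells without MC4R, and positive controls such as the β2 adrenoceptor for Gs and AT1 for Gq. Report ΔΔlog(Emax/EC50) relative to α-MSH with confidence intervals, or use the operational model if slopes are far from one. This shows bias relative to α-MSH, so word the claim that way.

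Allow two weeks for plasmids, two for optimisation and three for replicates, leaving one for writing. The Gs sensor often has a small window, so optimise receptor DNA with α-MSH first. While you wait for plasmids, repeat the calcium assay with 1 µM YM-254890 to show that it depends on Gq/11.

If you have no usable window by week four, switch to mini-Gs and mini-Gsq recruitment, ordering those plasmids and a luciferase-tagged receptor now. I'd take up your neighbours' offer only if the reviewer explicitly demands purified components, or if they already have GTPγS binding working with both G proteins. In that case, pilot it with α-MSH before committing your student. Detergent may exaggerate selectivity, so confirm any missing Gs response in bicelles or nanodiscs before calling it bias.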